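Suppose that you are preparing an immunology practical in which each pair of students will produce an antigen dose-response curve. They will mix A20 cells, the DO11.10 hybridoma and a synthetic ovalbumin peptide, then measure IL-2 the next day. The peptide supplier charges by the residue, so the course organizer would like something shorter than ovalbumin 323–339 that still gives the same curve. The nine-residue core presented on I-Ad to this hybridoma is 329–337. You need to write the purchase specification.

Begin the peptide four residues before the core, and keep all four native. This is the choice that most affects the class's curves.

**Question 1. What exactly should you order, and why not cut closer to the core?**

P1 is residue 329, so P-4 is 329 − 4 = 325. Order the 13-residue peptide 325–337 with an amidated C-terminus, which retains full activity in this assay. Leave the core unchanged, as attempts to strengthen its anchors can sharply reduce IL-2 release.

A start at P-2, residue 327, is tempting because it preserves the canonical backbone contacts. However, the students would need about seven times the concentration to reach half-maximal stimulation, and their curves would level off at about two-thirds of the proper height. With a P-1 start they would see almost nothing.

**Question 2. Must the flank be native, or would any residues do?**

It must be native for full potency. Glycines at 325 and 326 repair the plateau, but the peptide remains three to four times weaker. Length and identity both count, although the reason is unresolved. More stable MHC binding and shelter from proteases are both possibilities.

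Retain valine 327 too. It is the first anchor of an overlapping register, 327–335, and you might be inclined to remove it for that reason. Yet changing it to serine roughly halves the potency of the glycine-extended peptide, and native 325–337 is fully active with that register intact.

**Question 3. Could the organizer save one more residue by starting at 326?**

You cannot assume so, because it remains unproven whether P-4 itself is dispensable. Titrate 326–337 beside 325–337 on your own DO11.10 cells, with identical terminal chemistry, and accept it only if it is at least as good in both potency and maximum. Without that result, put native, amidated 325–337 on the purchase order.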